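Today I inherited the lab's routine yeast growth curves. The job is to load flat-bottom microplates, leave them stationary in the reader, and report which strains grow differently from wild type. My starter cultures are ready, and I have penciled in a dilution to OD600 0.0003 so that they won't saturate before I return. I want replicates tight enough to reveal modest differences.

On reflection, that dilution is risky. Even with hundreds of founders keeping counting error small, each will sink and build its own microcolony. The optics cover only a patch of floor, so my replicates would differ by where colonies sat. I want a confluent layer, so I'll load 200 µL of log-phase cells at about 0.01, as measured by cuvette. Since instruments differ, I'll first bracket that density with four wells per level, inspect the bottoms tomorrow, and use the lightest inoculum giving both a smooth lawn and curves that overlay.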